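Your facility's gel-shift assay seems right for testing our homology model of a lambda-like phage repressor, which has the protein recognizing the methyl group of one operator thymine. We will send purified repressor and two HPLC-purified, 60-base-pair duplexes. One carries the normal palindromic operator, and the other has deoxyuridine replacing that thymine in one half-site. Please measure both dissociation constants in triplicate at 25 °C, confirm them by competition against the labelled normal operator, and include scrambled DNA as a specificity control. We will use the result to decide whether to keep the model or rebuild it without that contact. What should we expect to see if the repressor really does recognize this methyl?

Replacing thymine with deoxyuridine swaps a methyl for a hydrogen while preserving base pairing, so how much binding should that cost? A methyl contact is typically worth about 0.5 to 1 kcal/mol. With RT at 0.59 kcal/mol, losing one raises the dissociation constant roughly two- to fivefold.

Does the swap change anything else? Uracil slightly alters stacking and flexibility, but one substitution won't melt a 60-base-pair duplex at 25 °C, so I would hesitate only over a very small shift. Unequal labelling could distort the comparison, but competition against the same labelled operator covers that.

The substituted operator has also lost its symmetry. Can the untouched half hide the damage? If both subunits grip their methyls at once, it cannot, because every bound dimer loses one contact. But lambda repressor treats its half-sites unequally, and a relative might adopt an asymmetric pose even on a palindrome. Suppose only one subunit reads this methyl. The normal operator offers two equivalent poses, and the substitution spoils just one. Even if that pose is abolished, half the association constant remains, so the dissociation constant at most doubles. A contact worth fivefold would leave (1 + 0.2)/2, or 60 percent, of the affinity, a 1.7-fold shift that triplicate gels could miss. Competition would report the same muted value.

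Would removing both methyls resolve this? It would close that particular escape, but only if those two poses are all the complex has. Once I allow it to choose a pose, I must also allow a new local fit around the missing methyl, which could repay the lost energy in each half-site. Affinity alone would not reveal that.

Whether repressors really do this is a matter of observation, beyond anything I can derive here. They can bind uracil DNA with nearly normal affinity but altered structure, even where the methyl is recognized. The evidence is sparse, and the energetic repayment remains an inference. Adding a methyl to cytosine offers a second test in the same major-groove position.

My expectation is therefore anything from severalfold weakening to no clear change, and I would not rebuild on uracil alone. Measure C:G against 5-methyl-C:G alongside your pair, and compare DNase I cleavage of the free and bound duplexes. Rescue by methylcytosine with a normal footprint would make me fairly confident in keeping the contact, whereas no methyl effect in either pair, with specific binding and matching footprints, would favour rebuilding.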